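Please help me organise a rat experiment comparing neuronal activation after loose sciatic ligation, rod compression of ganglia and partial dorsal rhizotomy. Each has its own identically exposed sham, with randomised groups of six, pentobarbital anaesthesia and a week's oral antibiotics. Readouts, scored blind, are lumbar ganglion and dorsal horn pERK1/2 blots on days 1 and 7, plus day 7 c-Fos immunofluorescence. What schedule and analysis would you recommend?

I'd start with what differs besides nerve injury. Opening the thigh and removing vertebral bone can each raise pERK and c-Fos, unequally and especially on day 1. However, each model has an identically exposed sham, so that contribution should largely cancel. It would fail if exposure nearly saturated the response or interacted strongly with injury. Saturation seems unlikely, particularly by day 7, and the sham values will show how high the background is. Anaesthetic and antibiotics are likewise shared.

I'd also watch collection, because pERK changes within minutes and spinal scarring could slow dissection. A fixed, rapid, cold procedure with phosphatase inhibitors should keep that error small.

I'd keep the design and allocate three cohorts to each of the six conditions: day 1 blots, day 7 blots and day 7 perfusion for c-Fos. At six rats each, that makes 108. I'd operate in balanced blocks containing injuries and their shams, then collect at 24 hours or seven days, at the same time of day and without preceding sensory tests. I'd take the same ipsilateral ganglia and matching dorsal horn segments, typically L4–L5, throughout.

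For blots, I'd normalise pERK to total ERK, with a pooled reference on every gel, and fit log ratios to model, injury and day, including interactions and block. For c-Fos, I'd average NeuN-positive counts in defined regions per rat, which also supplies the neuronal identity that blots lack. I'd report each injury-versus-sham effect with its interval and compare models through the model-by-injury interaction, using Holm correction.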